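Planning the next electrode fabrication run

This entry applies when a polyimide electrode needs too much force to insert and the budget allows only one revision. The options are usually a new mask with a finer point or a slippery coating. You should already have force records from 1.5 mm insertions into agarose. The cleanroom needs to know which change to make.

1. Film insertions with DiI (2 mg/mL in ethanol) to reveal cracks. Conical cracking compresses gel and can give slopes tens of times those of straight cracking.
2. Compare bare and lubricated electrodes, filming both, because lubricant might alter cracking. Friction also raises force, so existing records cannot decide.
3. Favor a sharper, thinner tip if cones appear, since it encourages straight cracks. Favor coating if lubrication removes most force with cracking unchanged.
4. Verify on spare electrodes before ordering, because labs report mixed results and these modes are unconfirmed in living brain.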